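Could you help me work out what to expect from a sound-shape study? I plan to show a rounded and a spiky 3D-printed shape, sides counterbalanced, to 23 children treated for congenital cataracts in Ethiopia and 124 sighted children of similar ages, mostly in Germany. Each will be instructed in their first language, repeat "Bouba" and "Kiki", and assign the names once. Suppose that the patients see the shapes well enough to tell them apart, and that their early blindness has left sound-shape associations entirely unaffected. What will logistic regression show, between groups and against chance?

The association has to pass from a heard word, through a seen contour, to a single recorded choice. Repeating the names checks that the sounds arrived, you have stipulated that the shapes are distinguishable, and counterbalancing turns side preferences into noise. Assigning one name fixes the other, so each child contributes one answer with a chance level of 50%.

Language or culture could divert the choice, for instance if a name resembles a local word or the instruction is misunderstood. Since country and visual history largely coincide, that could look like an effect of blindness. However, the preference appears across very different languages and writing systems, and a simple task explained in the child's own language leaves little room for confusion. If controls score roughly 85%, patients would need to fall to about 65% to differ significantly. That is equivalent to over half of otherwise comparable children guessing. A smaller cultural shift is plausible, but one that large is unlikely. Any Ethiopian controls will provide a useful check.

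At the last step, the binary score discards the strength of each preference, and 23 answers give limited precision. You need 17 congruent choices to beat chance on a two-sided test. That happens roughly 85% of the time if the true rate is 80%, but under half the time if it is 70%, as it might be in very young children. A perfect score would make the ordinary logistic estimate diverge, which Firth's correction handles.

Under your assumptions, expect both groups to call the rounded shape Bouba most of the time, at roughly 80 to 90%, or about 18 to 21 patients. Each group's log odds should be significantly above zero, and the group coefficient should be nonsignificant. Its confidence interval will be wide, so the result would support a preserved association without establishing equal strength.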